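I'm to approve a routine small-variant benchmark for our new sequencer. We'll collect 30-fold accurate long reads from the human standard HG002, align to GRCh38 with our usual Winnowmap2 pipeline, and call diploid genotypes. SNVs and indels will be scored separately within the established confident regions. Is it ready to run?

Millions of reads will be compared with one standard, and their differences counted. Even infrequent misplacement could make many false finds. For that to dominate, though, I'd need plenty of sample sequence missing from the reference, with related repeats to receive its reads. Divergent maize has both. There, reads land confidently inside trusted regions, and Winnowmap2 appears to give lower F1 than minimap2.

Does that argue for switching? This sample is human, and the reference represents it far better than one maize line represents a distant one. Human small-variant calling is precisely where the two aligners perform alike, so the plant ranking gives me no reason to change aligners or simulate reads. I'll approve the pipeline as written and report precision, recall and F1.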